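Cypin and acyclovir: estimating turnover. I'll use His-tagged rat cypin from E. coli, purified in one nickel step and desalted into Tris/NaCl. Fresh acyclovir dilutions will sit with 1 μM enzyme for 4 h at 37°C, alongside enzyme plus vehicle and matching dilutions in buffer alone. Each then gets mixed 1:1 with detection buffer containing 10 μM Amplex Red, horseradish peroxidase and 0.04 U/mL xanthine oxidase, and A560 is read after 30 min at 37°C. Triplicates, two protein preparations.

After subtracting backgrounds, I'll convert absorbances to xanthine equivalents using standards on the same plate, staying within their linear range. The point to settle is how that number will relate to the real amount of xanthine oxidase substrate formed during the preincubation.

My first concern is colour arising without xanthine oxidase, from peroxide in the drug or enzymes surviving one nickel step. The drug-only and enzyme-only wells measure those contributions, and extra peroxidase adds little when horseradish peroxidase is already in excess. An uncorrected signal would need a contaminant that makes peroxide from acyclovir, which seems unlikely. Trace catalase could lower recovery, but it would have to compete with that excess peroxidase, and a xanthine spike into enzyme wells would check this easily.

Cypin also remains active during detection. Thirty minutes after twofold dilution, against four hours beforehand, adds roughly 6–12% at most for a steady reaction.

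Finally, I wonder what the substrate actually is. Acyclovir can contain traces of guanine, which cypin would convert to xanthine. That is still real xanthine oxidase substrate, so it affects the attribution to acyclovir rather than this measurement.

I expect the corrected number to approximate the substrate formed, perhaps slightly high, provided I subtract the reagent blank only once overall and treat dilution identically for standards. That assumes the product oxidises like xanthine, so I would confirm that the signal has plateaued, and identify the product by LC-MS before calling it acyclovir turnover.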